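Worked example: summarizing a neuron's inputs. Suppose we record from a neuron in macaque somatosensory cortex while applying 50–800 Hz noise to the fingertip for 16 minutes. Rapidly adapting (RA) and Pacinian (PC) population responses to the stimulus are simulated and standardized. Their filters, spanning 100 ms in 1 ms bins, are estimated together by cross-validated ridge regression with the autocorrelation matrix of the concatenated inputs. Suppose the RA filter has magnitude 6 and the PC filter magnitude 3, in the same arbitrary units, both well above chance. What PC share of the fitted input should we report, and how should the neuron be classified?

Because you standardized both population responses, their filter magnitudes are on a common scale, and the natural summary is the PC magnitude divided by their sum. What needs checking is whether any step could have manufactured the smaller filter.

Both populations follow the same vibration, so their responses are correlated. If you fitted them separately, a neuron driven only by RA fibres could easily acquire a PC filter. Your joint fit addresses this, because the autocorrelation matrix of the concatenated inputs includes the RA–PC cross terms at every lag. The ridge penalty does have a side effect, in that it tends to spread weight across correlated predictors. To turn a true zero into a filter half the size of the other, however, the inputs would need to be highly redundant and the shrinkage substantial. RA and PC fibres differ markedly in frequency sensitivity and spike timing across 50–800 Hz, and you have about 960,000 time bins for 200 coefficients, with the penalty chosen by cross-validation. A little leakage is plausible, but that much is unlikely.

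Standardizing also does something besides making the filters comparable, since it removes differences in absolute firing modulation between the populations. That would matter if you claimed a weight per spike or a proportion of synapses. For a share of the fitted input under this stimulus, it is the appropriate scaling and needs no correction.

Report a PC share of 3/(6 + 3), or about 33%, with RA making up the other 67%. Since both filters are well above chance, classify the neuron as receiving convergent RA and PC input, with RA weighted about twice as strongly. State that the share is based on filter magnitude, so that nobody reads it as a fraction of variance explained.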